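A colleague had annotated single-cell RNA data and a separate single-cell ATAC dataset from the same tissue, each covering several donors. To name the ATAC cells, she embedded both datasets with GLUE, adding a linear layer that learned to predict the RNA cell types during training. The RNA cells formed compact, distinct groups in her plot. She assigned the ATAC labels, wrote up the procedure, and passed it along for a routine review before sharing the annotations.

In unpaired data, an ATAC cell gets the right label only if it lands near RNA cells of its own type. A loss computed on RNA labels does not directly reward that, so her plot cannot establish success. Such classifiers seldom improve transfer, and with GLUE the expected result is lower accuracy, even on shared types. They can also make ATAC-only types harder to spot through low confidence. Weakened alignment is a plausible but untested explanation.

The review recommends these steps.

1. Retrain GLUE without the added layer, supplying peaks and prior peak–gene relationships. This is the essential change. Leave the matrices as counts, since binarizing both often costs accuracy.
2. Once training has finished, fit a 30-nearest-neighbor classifier to the RNA coordinates and apply it to the ATAC coordinates.
3. If good paired data exist for this tissue, consider Bridge or paired GLUE. Expect little advantage if those data have only around a thousand ATAC features per cell or fewer.
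4. To give her layer a fair test, minimize original loss + λ × RNA cross-entropy at several weights, including zero. Repeat with the same set of seeds and an unchanged readout.
5. Use independently annotated ATAC cells for scoring. Compute the fraction correctly recovered within each shared type, then average those fractions. Select λ on some donors and assess it on others. Retain the layer only if it beats zero by more than runs differ among themselves. Without such annotations, use standard GLUE.
6. If accuracy stays poor, use the annotations diagnostically. Remove types found in only one modality, then also match type proportions. Correlate each type's expression with its gene activity over 2,000 variable genes, because poor agreement tends to accompany poor recall.

This advice concerns a simple added classifier and depends on the method. For example, scDML can benefit considerably, and scJoint is built around supervision.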